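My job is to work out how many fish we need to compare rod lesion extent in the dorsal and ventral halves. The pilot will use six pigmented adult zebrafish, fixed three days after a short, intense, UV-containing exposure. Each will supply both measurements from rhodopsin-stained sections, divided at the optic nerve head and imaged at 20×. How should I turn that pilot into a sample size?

Fish will differ in the light dose they receive, but each supplies both values, so pairing largely handles that. What bothers me is that the effect size depends on a boundary chosen for being easy to see. If a boundary is consistently off centre, it misfiles the same region in every specimen, and replication only makes the error more convincing.

Our boundary, the nerve, is ventral of centre. The rod band should lie mostly between it and the midpoint. I'd be powering the experiment to confirm a dorsal excess when the real excess is ventral.

So I'll score the pilot from the midpoint of the traced arc. I'll set rod borders where rhodopsin is down at least 50% against matching unlesioned positions, and express each half's extent as a percentage of the half-arc. Because the band is narrow, I'll also shift the midpoint both ways by my tracing error and recalculate. The most conservative set of within-fish differences will go into the power calculation.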